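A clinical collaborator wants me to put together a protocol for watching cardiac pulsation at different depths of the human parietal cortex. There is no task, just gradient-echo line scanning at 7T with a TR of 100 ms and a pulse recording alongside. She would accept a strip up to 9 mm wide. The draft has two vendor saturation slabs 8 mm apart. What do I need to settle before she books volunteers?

I need the real width first. In human gradient-echo scans at 7T, two vendor slabs leave a line wider than their gap, and looking at pulsation won't change that. Some set-ups give about 7–9 mm from a gap of only +4 mm, while others need overlapping slabs to get there. I therefore can't apply a fixed correction to the display. Once phase encoding is off, all residual signal across the slice lands in my line, including any from pulsating vessels beside it.

My order of work will be as follows.

1. I'll shim and adjust transmit voltage at the parietal target.
2. Keeping the drafted +8 mm gap, I'll acquire phase-encoded FLASH with and without saturation, at 0.39 × 0.39 × 3 mm, TE/TR 25/250 ms and 15°.
3. I'll average ten central profiles across the strip and take the full width at half maximum, the leakage outside it, and the saturated centre signal divided by the unsaturated one.
4. I'll bring the slabs closer in steps, repeating those measurements. Narrowing costs signal in the line itself, and I'm after small fluctuations, so jumping straight to overlap could throw away signal for nothing. I'll cross into overlap only if the width demands it and the centre remains strong enough.
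5. I'll check SAR and residual fat before turning phase encoding off.

Would four custom bands be worth programming? They are the choice for a line near 4 mm, but she doesn't need one. They also roughly triple SAR and hit the limit around a TR of 200 ms, which conflicts with her sampling rate.

I'm staying with the vendor slabs. I expect +8 mm to be too broad, so I'll step down from there and save the first setting that measures 9 mm or less with usable centre signal.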